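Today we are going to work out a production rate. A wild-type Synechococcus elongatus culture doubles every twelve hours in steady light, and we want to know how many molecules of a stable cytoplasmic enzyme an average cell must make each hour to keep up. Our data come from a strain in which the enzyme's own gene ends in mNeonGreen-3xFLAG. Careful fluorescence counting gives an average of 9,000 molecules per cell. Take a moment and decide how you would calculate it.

Most people multiply 9,000 by the growth rate, the natural log of two over twelve hours, and get about 520 molecules an hour. The formula is fine. But whose 9,000 is that? It belongs to the engineered cell, and when you put this tag on a protein's C terminus in this organism, you should expect about half as much protein.

So we need an extra line. Call the tagged level divided by the wild-type level r, and divide your count by it. With no measurement, take r as one half. Now we have 18,000 copies, and our answer is roughly a thousand molecules an hour. That doubling is what I want you to remember.

You might object that the microscope was calibrated. It was, but it cannot count missing protein. Perhaps brightness across your strains correlates with published abundances? Halve every point on that plot, and the correlation stays exactly where it was. Even being a core enzyme gives no protection.

How would you do this properly at the bench? Start with fully segregated cells that have lost the selection marker, because keeping the cassette tends to brighten them. Then treat one half as a starting guess from slender evidence. Your protein could lose more, or nothing. When that matters, grow about four cultures of each strain alongside one another, lyse whole cells, and measure r by mass spectrometry on shared native peptides. If you have a whole library, see whether several unrelated proteins agree before sharing a factor.

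Normalize against the bulk proteome, and watch the binding partners. They can sink with your protein, fooling you with normal stoichiometry while flux may have changed. Then blot for free fluorophore, which pads the count, and check your corrected number by ratio against an absolute measurement from comparable untagged cells.

Lastly, don't carry our one half over to Sec-exported proteins, mislocalized fusions, misshapen cells or strains that won't segregate. Change the organism, tag or terminus, and you measure again. For a rough ranking, you can skip the correction.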